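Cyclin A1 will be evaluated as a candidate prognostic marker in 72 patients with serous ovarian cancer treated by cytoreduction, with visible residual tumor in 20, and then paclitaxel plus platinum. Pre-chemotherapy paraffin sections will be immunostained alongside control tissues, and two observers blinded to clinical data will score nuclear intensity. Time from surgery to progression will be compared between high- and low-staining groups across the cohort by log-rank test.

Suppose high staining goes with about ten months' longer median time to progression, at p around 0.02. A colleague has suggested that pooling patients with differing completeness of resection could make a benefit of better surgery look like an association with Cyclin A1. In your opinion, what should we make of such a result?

Residual tumor strongly predicts earlier progression, so the colleague's mechanism is reasonable. To create the result, however, residual disease must be concentrated in the low-staining group, and heavily enough to produce a ten-month gap.

Only 20 of the 72 patients have visible residual tumor. As a rough illustration, suppose the staining groups contain 36 patients each, and median time to progression is 24 months after complete resection and 12 months otherwise. An even split of those 20 patients produces no bias. A noticeable chance imbalance of 7 against 13 produces a gap of about two months. Even placing all 20 in the low-staining group gives only about seven or eight months. Explaining the whole difference would therefore take near-total segregation, a much larger surgical effect, or a small low-staining group dominated by incomplete resections.

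Nothing described suggests such an imbalance. Surgeons operate without knowing the staining, the tissue predates chemotherapy, and the observers do not know the clinical data. Cyclin A1 could track a more resectable type of tumor, but that link would have to be very strong, and it would be obvious on tabulating staining against residual status. Without such a link, pooling mainly adds variation and tends to weaken a real association.

The result is best taken as evidence that high Cyclin A1 staining is associated with longer time to progression in this cohort, with completeness of surgery unlikely to explain it. The cross-tabulation and a Cox model including residual status, or a stratified log-rank test, would answer the colleague directly. The effect should largely persist, although the p value may move either way with only 72 patients. Cyclin A1 would then merit independent validation as a favorable prognostic marker. Because everyone received paclitaxel plus platinum, the study cannot distinguish slower-growing disease from greater chemosensitivity.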